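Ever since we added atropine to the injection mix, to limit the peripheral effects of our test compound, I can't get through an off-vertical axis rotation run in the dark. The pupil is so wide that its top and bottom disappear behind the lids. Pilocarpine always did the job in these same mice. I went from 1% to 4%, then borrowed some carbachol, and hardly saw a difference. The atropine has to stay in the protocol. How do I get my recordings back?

Try adding brimonidine 0.2%/timolol 0.5% drops (Combigan) to your usual pilocarpine. Atropine blocks the muscarinic receptors on the iris sphincter that pilocarpine, carbachol and physostigmine all need, and escalating them risks systemic effects. Brimonidine instead weakens the opposing dilator by reducing noradrenaline release.

This is a scopolamine remedy, unproven with atropine, so pilot the dose and timing in darkness. Start with 1 to 2 μL at injection, then the same volume of 1 to 2% pilocarpine five minutes later. Wick away the excess each time and record 15 minutes afterwards. Give both drops in every session, including baselines and controls. Brimonidine can sedate and timolol can slow the heart, so watch alertness and temperature, and compare control responses with pilocarpine alone.

If the pupil stays too wide, I would try these in order:

- Fit a circle or ellipse to only the visible left and right pupil arcs, masking the lids. DeepLabCut with low-confidence points excluded is one way. Horizontal position should be recoverable, but vertical will be less reliable, which matters for off-vertical axis rotation.
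- If you need good vertical data, track a small infrared-visible marker attached to the anaesthetised cornea, with veterinary approval.
- If video still fails, use an implanted magnet with a magnetic sensor, or a search coil. Both ignore the pupil but require surgery, and you should confirm that the setup measures the axes you need.

Validate any new tracking first in an atropine-free mouse by recording with a constricted and then a dilated pupil at the same stimulus. Recalibrate too, since pupil-based calibration changes with pupil size, and use the same method in every group.

If the atropine dose is negotiable, pilot the lowest that controls the peripheral effects. Switching to methylatropine or glycopyrrolate is no dependable fix, as the iris is also a peripheral target.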